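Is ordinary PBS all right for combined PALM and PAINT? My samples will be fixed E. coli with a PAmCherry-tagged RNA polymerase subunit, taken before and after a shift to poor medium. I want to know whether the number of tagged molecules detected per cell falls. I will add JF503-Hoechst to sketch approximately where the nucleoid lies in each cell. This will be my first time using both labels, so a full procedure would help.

Most people would reach for PBS first, and for your experiment they would be right.

It falls short when the aim is a sharp PAINT image. In fixed, permeabilised E. coli, JF503-Hoechst gives more photons and roughly a third less localisation uncertainty in 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl at pH 8.0. But you only want a sketch of the nucleoid, which PBS supplies easily. Your answer rests on counting PAmCherry, and a reducing buffer can impair its photoactivation and leave you with too few molecules.

1. Fix both samples identically, and protect them from light.

2. Permeabilise with 0.5% Triton X-100 for 45–60 minutes, using the same time for each sample, and wash into PBS.

3. Immobilise the cells on a coverslip, and add fiducial markers for drift correction and channel alignment. Include untagged cells to estimate false detections.

4. Record PAmCherry with 561 nm excitation and weak 405 nm activation. Increase the activation slowly, keeping individual molecules apart, until hardly any new ones appear. Use the same schedule throughout.

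5. Add JF503-Hoechst in PBS at 400 pM. Titrate towards 800 pM if events are scarce, and stop before spots overlap.

6. Acquire 10,000–15,000 PAINT frames under highly inclined illumination at 1–5 kW/cm². Exposures of 20–30 ms suit binding events of roughly 20–50 ms.

7. Correct drift, merge consecutive PAINT localisations and draw the approximate nucleoid boundary.

8. Group PAmCherry detections that belong to one molecule, allowing for brief blinking, and subtract the background estimated from untagged cells. Apply identical settings to both samples, and report the result as detected molecules per cell.

Sharpening the outline would change none of those counts, so keep thiols out of the chamber and do the whole experiment in PBS.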